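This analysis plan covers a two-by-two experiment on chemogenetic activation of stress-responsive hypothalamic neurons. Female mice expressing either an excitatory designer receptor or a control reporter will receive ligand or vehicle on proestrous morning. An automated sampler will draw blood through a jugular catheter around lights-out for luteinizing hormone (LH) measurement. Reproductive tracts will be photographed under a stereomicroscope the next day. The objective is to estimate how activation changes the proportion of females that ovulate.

The primary outcome will rest on oocyte number and position along both oviducts. Photographs of ampullary swelling will not suffice, because oocytes released early may already have moved onward, making an ovulating female appear blocked even when her LH record is considered.

Tracts will be collected 16 to 17 hours after the expected LH peak, with concurrent controls checked for cumulus-enclosed ampullary oocytes. Swollen ampullae will be punctured for counting. Every oviduct with an unswollen or empty ampulla will be dissected from end to end.

Females will be classed as approximately normally timed if oocytes are ampullary, apparently early if oocytes lie further along, or without detected ovulation if both oviducts are completely searched and empty. The last class includes possible delays. Negative searches compromised by damage will be reported as unresolved.

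A surge will be defined independently as LH exceeding the proestrous morning mean plus three standard deviations. For each arm, we will tabulate surge status against class and count both oocyte-positive classes as having ovulated. Because position only suggests timing, confirmation will require earlier collection in additional mice.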